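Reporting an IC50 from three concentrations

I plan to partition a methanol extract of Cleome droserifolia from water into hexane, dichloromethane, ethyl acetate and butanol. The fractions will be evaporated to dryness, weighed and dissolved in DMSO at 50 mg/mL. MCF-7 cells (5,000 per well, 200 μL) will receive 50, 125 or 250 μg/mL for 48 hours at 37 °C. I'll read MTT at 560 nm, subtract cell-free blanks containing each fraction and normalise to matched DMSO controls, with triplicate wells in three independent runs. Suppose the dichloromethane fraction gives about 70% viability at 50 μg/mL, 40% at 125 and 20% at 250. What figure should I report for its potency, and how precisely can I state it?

Report an IC50 of approximately 90 μg/mL for the dichloromethane fraction, stating that it was interpolated from three concentrations in a 48-hour MTT assay on MCF-7 cells.

Viability crosses 50% between 50 and 125 μg/mL, two thirds of the way from 70% down to 40%. On a logarithmic concentration scale, that gives 50 × 2.5^(2/3), or about 92 μg/mL. The 250 μg/mL point agrees, since a sigmoid with its top and bottom fixed at 100% and 0% passes close to all three values with essentially the same midpoint. Three concentrations cannot support a free four-parameter fit.

The precision justifies only a rounded figure. As a rough illustration, shifting both bracketing viabilities by five percentage points moves the estimate to about 80 or 110 μg/mL. For your actual uncertainty, calculate the IC50 separately for each independent run and give the geometric mean with the range or a 95% confidence interval calculated on the log values. Your n is three, because the triplicate wells are technical replicates.

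Could leftover dichloromethane account for the effect? It boils at about 40 °C, and you are drying the fraction before weighing it. Even if it made up 1% of the dried mass, the top dose would contain only 2.5 μg/mL, or about 30 μM, far below the millimolar levels generally needed for acute toxicity. It would not shift your estimate. The matched controls account for the 0.1–0.5% DMSO, and the cell-free blanks cover the fraction's colour and direct reduction of MTT.

Suitable wording would be: "The dichloromethane fraction reduced MCF-7 viability with an IC50 of approximately 90 μg/mL (MTT, 48 h; log-linear interpolation between 50 and 125 μg/mL; three independent experiments)."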